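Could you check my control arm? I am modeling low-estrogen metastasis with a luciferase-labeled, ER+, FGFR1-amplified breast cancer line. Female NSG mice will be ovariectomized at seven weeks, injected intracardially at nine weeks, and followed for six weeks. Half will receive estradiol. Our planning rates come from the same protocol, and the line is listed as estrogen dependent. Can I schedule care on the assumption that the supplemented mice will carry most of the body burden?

Your mice will be only fifteen weeks old at the end, and your planning rates come from equally young hosts. An estrogen-dependent label becomes misleading when it is carried over to mice older than a year, which can support widespread metastases without estradiol, even after ovariectomy. Removing a young mouse's ovaries does not make it an aged host, so your assumption is reasonable.

Go ahead with the two arms. Randomize the mice to estradiol or placebo, and size the groups from your existing rates. Expect the supplemented arm to reach humane endpoints first, while giving both arms the usual welfare checks.

Image weekly, measuring the head and body separately. Count a signal as growth only if it rises over time above the background of a tumor-free mouse. Keep imaging the placebo arm, because an amplified line can still form brain lesions there. At the end, examine the organs ex vivo and count lesions blind in spaced brain sections. Report the difference as the effect of estradiol in young ovariectomized hosts.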